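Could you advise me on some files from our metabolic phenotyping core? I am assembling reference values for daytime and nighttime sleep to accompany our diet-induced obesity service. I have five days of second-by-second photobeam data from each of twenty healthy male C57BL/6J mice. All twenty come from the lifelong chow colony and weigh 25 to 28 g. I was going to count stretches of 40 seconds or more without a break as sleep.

Your rule suits these animals. It becomes unreliable with obese mice, whose additional sleep can vanish from beam scores even if you move the threshold to 20, 30 or 50 seconds. A recent food switch is also a reason to use EEG. Your twenty are lean and have always eaten chow, so neither concern applies.

Add up the qualifying stretches separately for lights-on and lights-off, average the five days within each animal, and report the mean and spread across animals. Label the values as beam-estimated sleep in lean, chow-fed males.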